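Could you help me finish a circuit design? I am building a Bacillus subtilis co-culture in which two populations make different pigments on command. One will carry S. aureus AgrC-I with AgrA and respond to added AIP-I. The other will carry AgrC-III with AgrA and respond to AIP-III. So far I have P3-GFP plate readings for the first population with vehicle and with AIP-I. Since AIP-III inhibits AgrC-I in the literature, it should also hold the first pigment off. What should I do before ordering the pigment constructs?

Ordering now would probably give you a culture that makes both pigments when you add AIP-III. Its inhibition of AgrC-I holds in S. aureus, but in B. subtilis you should expect it alone to produce some 70% of the AIP-I response. Your off state may also leak, as basal AgrA activity can leave only about twofold between off and on.

1. Measure blank-corrected GFP per OD600, F, without induction, with induction plus vehicle, and with induction plus saturating cognate peptide. If vehicle is bright, check an AgrA-only strain and titrate the inducer, watching growth and inhibitor responses.
2. Give each population the other's peptide alone. Calculate crosstalk as (F_peptide − F_vehicle)/(F_cognate − F_vehicle). This result decides whether the pair is usable.
3. Titrate the peptides separately and together, since a partial agonist can both raise the off state and lower the on state.
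4. Consider group II for the second channel. AIP-II should hold AgrC-I at or below baseline, but you must test the reverse direction.

Few constructs have been characterised, so repeat these checks in your final strains.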